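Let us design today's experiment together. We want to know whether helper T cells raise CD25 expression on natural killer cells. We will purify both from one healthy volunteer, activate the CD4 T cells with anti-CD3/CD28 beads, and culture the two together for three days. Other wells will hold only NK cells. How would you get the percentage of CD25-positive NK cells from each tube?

Most of you would select CD56-positive events that lack CD3 and CD4. That works for the control tube. After this co-culture, however, something like 5–40% of NK cells stain for CD3, and many are faintly CD4-positive, although they still carry CD56, CD16 and NKp46. You would be comparing part of one population with nearly all of another.

So mark the cells while you still know what they are. Confirm that the NK preparation is pure, since stray T cells take up dye too. Before mixing, give it 5 µM CFSE for ten minutes at room temperature, and wash. On day three, select live, CFSE-positive singlets in every tube, leaving CD3-positive and CD4-dim events in. Anything as bright for CD4 as a helper T cell gets set aside as a suspected doublet or contaminant.

Would the old gate have pushed CD25 up or down? We can't say, because this advice doesn't come from comparing activation between gates. The dye does separate the two cell types clearly, so make the dye-positive population your denominator.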